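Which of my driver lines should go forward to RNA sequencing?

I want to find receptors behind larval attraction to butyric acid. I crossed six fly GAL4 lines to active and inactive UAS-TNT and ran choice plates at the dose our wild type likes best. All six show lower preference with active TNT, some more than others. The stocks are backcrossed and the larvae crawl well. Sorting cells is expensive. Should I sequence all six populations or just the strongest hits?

Picking from this list could send you sequencing neurons that have nothing to do with attraction. All six comparisons share the active TNT strain, which can apparently weaken attraction without any driver, even at the wild type's best dose. Inactive TNT cannot mimic a leak of active protein, backcrossing keeps the insertion, and good crawling says little about smell. The cause is unproven and the evidence covers one odorant and assay, so test your own stock.

Before sorting anything, cross each TNT line to your background strain. Test those larvae and your driver/inactive larvae across several concentrations. Commit to the lowest at which all are strongly and similarly attracted. If your present dose passes, keep it.

Repeat the screen there with all four genotypes per driver, using about 20 plates of 50 larvae each. Fit a driver-by-TNT-form ANOVA. Advance a line only if post-hoc tests put its silenced larvae below both driver/inactive and driverless active larvae. Rank survivors by the active-minus-inactive difference with the driver, less that difference without it. A line that merely matches driverless active TNT has not earned sequencing.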